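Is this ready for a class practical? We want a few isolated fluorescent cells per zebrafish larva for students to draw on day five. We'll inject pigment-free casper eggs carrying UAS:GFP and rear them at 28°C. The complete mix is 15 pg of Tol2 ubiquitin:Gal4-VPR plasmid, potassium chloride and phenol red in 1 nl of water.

Pigment would ordinarily obscure cells by then, but casper takes care of that. A strong activator behind a ubiquitous promoter might also give pause, because widespread, lasting production of such a protein can harm its host. With transposase, this dose of Gal4-VPR kills essentially all embryos, for unknown reasons, and you would want the better-tolerated QF-VPR.

Your mix contains no transposase, though, and Tol2 ends cannot transpose unaided. Delivered this way, the plasmid appears harmless, probably because expression is brief and sparse. Scattered cells are just what your students need, so keep the driver and dose. Inject at the one-cell stage, clear out unfertilised eggs as usual, and pick larvae with well-separated green cells before class.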